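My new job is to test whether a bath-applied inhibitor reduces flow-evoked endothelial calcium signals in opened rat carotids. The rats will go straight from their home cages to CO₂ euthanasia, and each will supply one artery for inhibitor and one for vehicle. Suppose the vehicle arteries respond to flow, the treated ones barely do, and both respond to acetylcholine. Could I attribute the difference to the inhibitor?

That pattern reminds me of Pentoject euthanasia, which nearly silences flow signalling in excised rat carotids while leaving the acetylcholine test positive. But my rats will die by CO₂, so neither pentobarbital nor anything formulated with it will reach their arteries. Responsive vehicle vessels would also show that these animals' tissue can sense flow. The ordinary reading therefore holds. I will run the paired comparison as planned and, given that result, report that the inhibitor reduces the flow response while the cells remain responsive to acetylcholine.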